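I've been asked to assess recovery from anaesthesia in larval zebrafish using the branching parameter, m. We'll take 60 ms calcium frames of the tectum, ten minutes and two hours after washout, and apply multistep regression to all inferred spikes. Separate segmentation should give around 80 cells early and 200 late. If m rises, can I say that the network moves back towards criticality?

Two things will change between sessions: the brain and the amount of it in my analysis. If an estimate responds to both, I can credit one with the other's effect. I'm reminded of fungus-infected Arabidopsis, where the least stunted families can carry the most fungus, probably because developmental speed influences both traits.

My accompanying variable is cell number. The early estimate will tend to be pulled down further, so I could report recovery with no change in true m. Multistep regression tolerates randomly missed spikes, but following fixed neurons in slow frames biases it downward, severely below about 100 cells in simulations.

I'll enlarge the field to get more early cells, then plot m against random subset size for every recording. Blind to time point, I'll select one count beyond the steep rise, provisionally 125 or more, and average repeated draws there. I'll claim a shift only if it remains at that count and survives other common counts.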